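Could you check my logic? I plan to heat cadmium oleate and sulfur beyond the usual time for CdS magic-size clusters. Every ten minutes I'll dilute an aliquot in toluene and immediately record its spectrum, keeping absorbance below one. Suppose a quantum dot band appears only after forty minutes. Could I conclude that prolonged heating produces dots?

Detector saturation is the usual worry, but your absorbance is low enough.

Your plan does resemble cases where preparing a sample creates the very species reported. That requires an intervening treatment. For oleate-capped clusters it is purification, which can generate dots for unknown reasons. Your aliquots go straight into the cuvette, without precipitation, washing or drying, so yes, the band would indicate dots formed in the flask.

Keep oleate, which suits solution kinetics, and run as planned. It is powders for structural analysis that call for phenylacetate from the start, with temperature controlled through drying, storage and measurement because the isomers interconvert even when dry. Laboratories differ on the purification problem, so check spectra across the workup if you ever make those.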